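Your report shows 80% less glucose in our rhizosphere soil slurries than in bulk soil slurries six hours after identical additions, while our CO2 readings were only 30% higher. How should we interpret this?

The likeliest explanation is that the rhizosphere community took up glucose faster, but much of that carbon had not become CO2 by six hours. That is normal, since rhizosphere soil usually has more active microbes, and freshly absorbed glucose goes largely into metabolites, storage compounds and biomass.

The two percentages also aren't directly comparable, because one describes glucose remaining and the other CO2 produced. For illustration, if 100 units were added and bulk soil had 25 left while rhizosphere soil had 5, that would be 80% less remaining but only 27% more consumed, which would match your CO2 well. So first convert both to carbon per gram of dry soil, subtract the values for unamended controls, and divide the extra CO2 carbon by the glucose carbon removed. If the ratios are similar, there is no discrepancy to explain.

If the rhizosphere ratio is clearly lower, greater retention in cells is my first choice. Next is partial oxidation to gluconate and 2-ketogluconate, which is common among root-associated pseudomonads, or fermentation if the slurries ran short of oxygen. Check pH and test filtered supernatants for those acids, plus acetate and lactate. Headspace readings can also miss CO2 held as bicarbonate, particularly above pH 6.5, so measure dissolved inorganic carbon if the soils differ in pH.

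For the next run, I'd use at least four replicates of each soil in well shaken, sealed bottles with ample headspace, sampling at 0, 1, 2, 4, 6 and 24 hours alongside water-only controls. Filter and freeze samples immediately, since glucose consumption continues in the tube, and use time zero to check that recovery is equal in both soils. If you need to know where the carbon went, add 13C glucose and follow it into CO2, the solution and microbial biomass, which also separates out respiration of native soil carbon. I'd want that evidence before claiming higher carbon use efficiency.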